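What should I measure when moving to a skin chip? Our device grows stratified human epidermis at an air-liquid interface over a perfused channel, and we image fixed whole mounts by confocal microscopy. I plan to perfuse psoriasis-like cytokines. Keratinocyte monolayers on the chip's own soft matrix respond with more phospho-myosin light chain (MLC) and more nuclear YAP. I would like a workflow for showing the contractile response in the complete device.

Plan for phospho-MLC to go down. These cytokines can suppress it in stratified epidermis within a day, even though they elevate it in monolayers on substrates as soft as 0.5 kPa. Sharing a matrix therefore does not make your two cultures equivalent. Weakened cell-cell anchorage and impaired differentiation may explain the tissue response, though neither is proven.

1. Map untreated chips first. Look for cytoplasmic phospho-Ser19 MLC, strongest basally, and phospho-Thr18/Ser19 MLC around spinous and granular cells.
2. Give chips and parallel monolayers IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each for 24 hours. Predict that both signals will fade in chips and the outlines will break up.
3. With imaging settings fixed, calculate (treated mean − background)/(control mean − background) separately for each model. Assess the full epidermis, then individual layers at comparable depths, then border continuity. Get your effect size from independent pilot chips.
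4. Stain E-cadherin, β-catenin and keratin 10. Add a 48-hour point, when junctional protein loss is clear. Junctional transcripts may stay flat.
5. Score YAP as nuclear over adjacent cytoplasmic mean intensity, both corrected for background. Expect a higher ratio and disrupted junctions in both cultures. Neither shows that myosin phosphorylation rose.
6. Use inhibitors to distinguish junction effects from motor effects. Blebbistatin and Y-27632 themselves disturb junctions and increase nuclear YAP in monolayers. The ROCK2 inhibitor KD025 at 20 μM protects junctions and restrains YAP without clearly changing diphosphorylated MLC in inflamed tissue, though it may have off-target effects.
7. Before blaming dim chips on poor delivery, check for IL-8, CCL20 or IL-36γ induction, and confirm that the monolayers brightened.

The reversal is known mainly from staining one immortalized line, so verify it in your device and retest for other stimuli or times. Any claim about force needs a mechanical measurement.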